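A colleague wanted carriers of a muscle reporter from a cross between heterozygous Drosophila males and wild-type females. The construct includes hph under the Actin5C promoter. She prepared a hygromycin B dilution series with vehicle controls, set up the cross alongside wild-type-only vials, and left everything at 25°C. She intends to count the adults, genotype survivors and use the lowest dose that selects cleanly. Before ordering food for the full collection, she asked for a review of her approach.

Her approach is sound. Hygromycin selection at a constant 25°C can go wrong when hph depends on an Hsp70 promoter, because uninduced expression may be too weak to protect carriers. Those lines call for repeated heat shocks during development. Her gene is driven by Actin5C, which is constitutive, so heating should bring no benefit and would only stress the flies. She should continue with ordinary dose calibration as follows.

1. Dry 8 mL of food per vial overnight, then make about 20 holes reaching three-quarters of the way down so that the drug can spread.
2. Add 160 µL of aqueous hygromycin B at 50 times the intended final concentration, or water for the vehicle controls. Allow 48 hours for it to soak in.
3. Prepare four vials at each dose for the cross and four for non-carriers of the same background, since sensitivity can differ between stocks.
4. Put three mating pairs in each vial and keep them at 25°C throughout. Remove the parents on day 7 so that they are not counted as offspring.
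5. Collect and count adults as they emerge, through day 21.
6. For each type of cross, divide the adults on drug by the adults on vehicle. Half the offspring of a heterozygote inherit the construct, so good selection gives a ratio near 0.5, while the non-carrier vials give zero.
7. Take the lowest dose that kills all non-carriers without appreciably reducing carrier survival, and check by PCR that the survivors have the construct.

If the ratio falls far below 0.5, she should look for excess drug and try finer dose steps. If non-carriers appear, she should check the food preparation and raise the dose. Once a dose passes both checks, she can scale up at 25°C as planned.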